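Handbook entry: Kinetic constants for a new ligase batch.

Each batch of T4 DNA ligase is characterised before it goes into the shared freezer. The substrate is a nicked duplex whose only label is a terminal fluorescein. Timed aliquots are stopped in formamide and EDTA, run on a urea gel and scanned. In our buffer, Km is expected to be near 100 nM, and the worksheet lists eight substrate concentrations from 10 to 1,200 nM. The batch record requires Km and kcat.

A measured ligation rate is only as good as the readout's ability to keep up with product formation. Molecular beacons can fail at this when concentrated, perhaps above a few hundred nanomolar, because their fluorescence rises late and makes the enzyme look slow. A beacon series has to stay below that ceiling. Here, however, the substrate has no quencher, and product is counted as a separate band after the reaction has stopped. There is no beacon response to be delayed, so use the whole worksheet range.

1. Prepare all eight concentrations, up to 1,200 nM, in triplicate. Reaching about ten times Km brings the rate to roughly 90% of Vmax, which does the most to pin down both constants.
2. Use saturating ATP and keep the enzyme well below the lowest DNA concentration. DNA is then the only limiting substrate, and its free concentration is close to the amount added.
3. Stop several early aliquots from each reaction, aiming for less than about 10% conversion. Reduce the enzyme if the dilute reactions run too fast, because depletion lowers the measured rate.
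4. Dilute the stopped samples to load similar amounts of DNA per lane. This keeps the bands within the scanner's linear range.
5. Divide the product band by the sum of the product and substrate bands, then multiply by the starting substrate concentration. The multiplication matters because the fraction ligated falls with ordinary saturation.
6. Plot product concentration against time and take the slope as v. A straight line confirms that you sampled the initial rate.
7. Fit v = Vmax[S]/(Km + [S]) to every concentration, and inspect the residuals to confirm that the curve describes the data.
8. Calculate kcat = Vmax/[E]. Record both constants with their confidence intervals, the buffer and the temperature, so that later batches can be compared.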